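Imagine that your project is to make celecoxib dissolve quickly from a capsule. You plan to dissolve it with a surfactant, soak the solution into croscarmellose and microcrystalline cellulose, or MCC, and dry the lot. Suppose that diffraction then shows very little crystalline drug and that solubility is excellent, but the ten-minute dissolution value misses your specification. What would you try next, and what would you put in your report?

Many of you will reach for more surfactant. Look first at when the MCC went in. With ezetimibe in this kind of mixture, extra surfactant doesn't help, whereas saving the MCC until after drying doubles early release. A drug can be soluble and mostly amorphous and still come out slowly.

So load your celecoxib solution onto just the croscarmellose, dry it, sieve it, and mix in the MCC at the end. Set that beside your original preparation, with the same recipe and sieve fraction, and beside a dry blend. Run each three times and read dissolution at 10 and 45 minutes. You need all three because labs disagree from one drug to another. Cannabidiol, for instance, gains from being dried onto MCC and silica.

Your report can safely say which preparation released celecoxib fastest under your conditions. If the original loses, you can propose embedding in cellulose as a plausible reason. Writing that your curves prove embedding, or that MCC slows every drug, would go too far.

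Make late addition your working process, and give it up only if a simpler preparation does at least as well.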